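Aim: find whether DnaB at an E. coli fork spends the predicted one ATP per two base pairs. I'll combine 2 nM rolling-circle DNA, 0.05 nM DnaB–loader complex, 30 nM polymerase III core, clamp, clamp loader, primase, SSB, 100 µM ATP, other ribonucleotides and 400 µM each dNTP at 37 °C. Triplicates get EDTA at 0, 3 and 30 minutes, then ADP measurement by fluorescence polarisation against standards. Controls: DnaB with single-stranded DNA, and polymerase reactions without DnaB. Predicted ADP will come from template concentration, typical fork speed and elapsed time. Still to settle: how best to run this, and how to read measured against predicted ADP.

Each fork needs its own DnaB hexamer, so helicase ADP production scales with active forks. With 0.05 nM DnaB and 2 nM DNA, at most 2.5% of templates can be running at once, and incomplete loading will lower that further.

At roughly 500 bp/s, my template-based prediction is 90 µM ADP in three minutes. The available helicase could make only about 2 µM, even at exactly one ATP per two base pairs. A fortyfold or greater shortfall is built in and would say nothing about ATP economy.

I need to raise DnaB–loader above the template concentration, preload it, and measure DNA synthesis in the same samples, using labelled nucleotide incorporation and an alkaline gel to quantify the leading strand. I'll sample early enough that ATP consumption stays below roughly 20%, and subtract the no-DnaB background. Then I'll compare ADP with half the base pairs actually unwound. Clamp loading and DnaB off the fork can add ADP, while hydrolysis of other nucleotides can reduce it, so even that ratio will be approximate.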